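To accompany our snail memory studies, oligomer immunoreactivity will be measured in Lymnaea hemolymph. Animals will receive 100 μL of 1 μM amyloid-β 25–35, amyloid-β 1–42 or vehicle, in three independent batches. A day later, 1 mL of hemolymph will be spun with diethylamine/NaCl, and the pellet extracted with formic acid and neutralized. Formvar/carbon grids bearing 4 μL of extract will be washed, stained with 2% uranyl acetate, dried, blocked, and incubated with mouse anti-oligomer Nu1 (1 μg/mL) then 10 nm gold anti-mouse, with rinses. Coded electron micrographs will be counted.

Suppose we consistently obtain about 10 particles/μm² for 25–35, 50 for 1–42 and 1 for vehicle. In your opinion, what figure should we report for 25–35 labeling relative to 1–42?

Report 25–35 labeling as about 18% of 1–42 labeling, or roughly one fifth. Subtracting the vehicle background gives (10 − 1)/(50 − 1) = 9/49, which is close to the uncorrected figure of 20%.

Antibodies can stick to the support film or to extracted hemolymph proteins, so some gold particles will not mark the administered peptide. To change the ratio appreciably, however, that sticking would have to contribute several particles/μm². The vehicle grids carry the same kind of extract and go through the same staining, blocking and antibody steps, yet they show only 1 particle/μm². That is a tenth of the weaker signal and a fiftieth of the stronger one. Even if the background on the peptide grids were twice as high, the result would only move to 8/48, or about 17%.

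Calculate the corrected ratio within each of the three batches, and give the mean and spread alongside the raw densities. Suitable wording would be, "Background-corrected Nu1 labeling after amyloid-β 25–35 treatment was approximately 18% of that after 1–42 treatment."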